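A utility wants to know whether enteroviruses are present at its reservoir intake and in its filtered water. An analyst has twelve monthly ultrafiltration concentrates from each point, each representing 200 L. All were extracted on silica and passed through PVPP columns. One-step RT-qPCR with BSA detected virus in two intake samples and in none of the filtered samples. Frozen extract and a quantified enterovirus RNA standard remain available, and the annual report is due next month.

**1. Can the analyst trust the negatives, and what should change first?**

She cannot trust them yet. Ultrafiltration collects humic substances along with viruses, and enough can get through cleanup to hide a positive. BSA by itself may improve Ct by one cycle or less. The most useful change is to include T4 gene 32 protein (gp32), which binds single-stranded nucleic acids and probably supports reverse transcription. In badly affected extracts, it can increase the apparent signal by tens to hundreds of times.

She should use 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA, both final. For one hundred 25 µL reactions, that means putting 6.25 µL of 10 mg/mL gp32 and 50 µL of 20 mg/mL BSA into the master mix. Each well starts with 5 µL of template, and standards get the same mix. Betaine and GC-rich enhancers are poor substitutes because they can cause outright failures.

**2. How does she establish that this works with her water?**

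Support for the recipe is slim, laboratories report mixed outcomes, and inhibitor-tolerant kits may gain less. She should therefore spike equal amounts of enterovirus RNA into her most inhibitory extracts and clean water. She then compares no additive, BSA, gp32, and both, at least in triplicate on one plate, with unspiked wells to account for native target.

She calculates ΔCt = extract Ct − water Ct. Suppression is approximately (1 + E)^ΔCt, where E is fractional efficiency, so a three-cycle delay at E = 1 means an eightfold underestimate. She keeps the formulation with the fewest failures and smallest ΔCt.

**3. What must happen before she reports?**

Every extract needs rerunning with its own spike check, including the clear filtered water. The check must use the enterovirus assay, because a surrogate may be less affected. Delays above about two cycles call for dilution or further purification and a retest. Additives come first because tenfold dilution costs about 3.3 cycles. Negatives that remain inhibited are reported as inconclusive.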